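Can a usually accurate test produce a misleading list of findings? In plant genotyping, a program may overcall heterozygotes despite a strict quality cutoff, probably because it ignores base qualities. Since most sites don't vary at all, occasional miscalls there create a large crop of fictitious variants.

Wildlife surveys suffer similarly when stale droppings or misplaced calls make empty plots seem inhabited. Ecologists respond by separating ambiguous signs from firm evidence, such as a clear sighting. In each field, the number of false findings depends on how many negatives are tested.

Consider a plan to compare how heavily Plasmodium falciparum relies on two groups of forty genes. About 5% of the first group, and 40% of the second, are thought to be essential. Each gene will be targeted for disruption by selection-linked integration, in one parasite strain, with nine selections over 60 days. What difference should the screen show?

Dispensable genes are the invariant sites, or empty plots, and an absence of integrants is the ambiguous sign. Take one in six as a rough technical failure rate, known from only one family. The first group should give two real failures and about six technical ones. The second should give sixteen and four. An eightfold difference thus shrinks to about two and a half, and most refractory genes in the first group are non-essential.

Failures must therefore be reported as undetermined and excluded from counts of essential genes. The equivalent of a sighting is independent genetic evidence. Excise each unresolved gene's catalytic region with DiCre, verify the excision, and measure growth against mock-treated controls for about four cycles. Add the gene to its group's essential total only if proliferation stops.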